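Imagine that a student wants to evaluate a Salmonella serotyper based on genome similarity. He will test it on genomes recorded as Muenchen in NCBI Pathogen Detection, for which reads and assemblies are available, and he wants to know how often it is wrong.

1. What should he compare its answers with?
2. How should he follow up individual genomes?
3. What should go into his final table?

1. The database's computed serovars are predictions made by SeqSero2 from antigen genes. They look like something he could reproduce, but local SeqSero2 typing of assemblies gives a different serovar for approximately 5% of the Muenchen entries, most often Valdosta. The reason has yet to be pinned down. Using the stored names would charge these differences to any tool that also says Valdosta. He should therefore run SeqSero2 himself, on reads and assemblies, and compare against that. With bettercallsal, retyping can be expected to clear about three conflicts in four. This improves agreement, while any gain against antisera remains to be shown.

2. If both runs confirm the stored name, he keeps it. Among the rest, he first sets aside likely mixtures, indicated by multiple bettercallsal calls and SISTR quality warnings, because SeqSero2 can merge two serovars' antigens into the formula of a third. If reads and assembly differ, the call depends on input or analysis mode, and he inspects the antigen genes. If an unmixed sample gets the same alternative twice, he builds a tree of the genes for the disputed antigen, which is fliC for Valdosta. He also clusters core genome MLST (cgMLST) profiles and the pangenome, including references for both serovars. SISTR's cgMLST label cannot settle the matter alone, since it reads Muenchen even where SISTR's overall call favours Valdosta.

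3. The table should separate supported names from open cases. When local calls, the antigen tree and genome clustering coincide, he can relabel or exclude the group, treating this as a first rule whose reliability still needs testing. The evidence can also split. Genomes called Umbadah only by bettercallsal join Umbadah references in the pangenome tree, yet stay with Muenchen in the O-antigen rfb tree. He should mark such groups unresolved, report their number, and score the tool against the checked labels.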